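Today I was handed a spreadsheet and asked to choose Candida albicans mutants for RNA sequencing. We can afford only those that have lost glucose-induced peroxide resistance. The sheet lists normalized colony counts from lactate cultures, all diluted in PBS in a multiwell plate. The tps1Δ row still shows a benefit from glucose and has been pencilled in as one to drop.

Dropping it means trusting that row, yet PBS itself kills tps1Δ cells, seemingly by osmotic shock. Normalizing won't rescue the numbers if treatment changes how many die in the wells.

Before choosing, I'll plate each condition after 20 minutes in PBS, 1 M sorbitol or medium, and calculate recovery relative to medium. Provided sorbitol performs well, I'll use it to remeasure survival in prototrophic mutant and control strains, with a gentler mutant dose. Assayed that way, glucose should fail to protect tps1Δ, making it exactly what we want to sequence. Its slot stays reserved.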